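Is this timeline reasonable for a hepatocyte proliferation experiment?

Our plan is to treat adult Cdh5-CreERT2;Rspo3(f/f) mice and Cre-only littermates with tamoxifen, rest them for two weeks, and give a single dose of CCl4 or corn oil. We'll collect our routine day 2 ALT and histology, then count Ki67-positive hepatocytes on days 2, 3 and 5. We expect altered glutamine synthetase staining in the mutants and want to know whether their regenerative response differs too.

Deleting first and challenging later is the standard design, and its weakness is that a deletion can change the initial injury, making lower proliferation look like defective repair. That happens when endothelium loses Wls: those mice show no detectable damage after a single CCl4 dose, although some of their hepatocytes still stain for Cyp2e1. Repair experiments in that line need the toxicant before the tamoxifen. Removing Rspo3 from stellate cells also changes the starting point, mainly by reducing midzonal necrosis.

Your cross, however, removes Rspo3 from endothelium. That affects glutamine synthetase but leaves both Cyp2e1 and acute CCl4 injury unchanged. The staining change you anticipate is therefore no reason to rearrange the injections, and your groups should begin regeneration with comparable damage. Inducing early also means that the deletion is in place throughout the response you want to examine.

Keep the two-week rest and your existing readouts, and compare the Ki67 time courses between genotypes as you planned.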